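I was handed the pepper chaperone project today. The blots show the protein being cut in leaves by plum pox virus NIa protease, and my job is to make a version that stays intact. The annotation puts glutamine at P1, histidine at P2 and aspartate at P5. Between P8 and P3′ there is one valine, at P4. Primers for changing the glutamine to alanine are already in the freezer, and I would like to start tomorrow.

Could that alanine give the protease another place to cut? That is a concern when P5 is also valine, since it can probably anchor a cut one residue upstream with the alanine as P1′. I would then change both P2 and P1 to alanine. But my P5 is aspartate, and sliding the cut one or two residues either way never brings valine into P4. I will use the existing primers, tag both ends, and check for fragments beside the wild type with active and inactive protease.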